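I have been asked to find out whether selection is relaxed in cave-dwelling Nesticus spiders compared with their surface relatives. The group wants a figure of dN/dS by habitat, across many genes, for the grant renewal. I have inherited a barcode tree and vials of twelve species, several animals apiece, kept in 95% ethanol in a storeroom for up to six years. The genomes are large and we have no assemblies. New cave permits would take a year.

Collections like this arise when people drop live spiders straight into strong ethanol, which rapidly draws water from the tissue. That probably slows RNA breakdown, and even broken transcripts can be assembled if their pieces overlap. So I should try sequencing RNA from these vials before applying for permits.

The figure depends on having many good codon alignments. If I assumed only tens of genes were recoverable, I could be wrong a hundredfold, since a few thousand shared genes and close to 90% BUSCO recovery are reasonable hopes. Baits would preselect my loci, and genomic reads would leave exons scattered among mostly noncoding contigs.

I don't know how often extractions fail, so I'll begin with a few animals, the oldest among them, and hold back vouchers and spares. Each whole spider gets blotted on filter paper, ground in a tube over liquid nitrogen, and extracted in 900 µl of TRIzol with 8 µl of glycogen as carrier, scaled up if necessary. I'll pick extracts by their full Bioanalyzer Pico profiles, as the arthropod 28S break can make integrity scores misleading.

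Next come low-input cDNA synthesis, amplification and Nextera XT libraries. I'll use a two-sided bead selection for 500–700 bp and order 250 bp paired ends. The equivalent of one HiSeq 2500 rapid lane should cover twelve species.

After Trinity assembly and CD-HIT at 90% identity, I'll call coding regions on the longest transcripts and discard prey and microbes. Orthologs will come from HaMStR against curated arachnid OrthoDB groups, below an E-value of 1e-20, compared with OMA's de novo groups. For the tree, I'll require at least 200 amino acids and no more than 50% missing data.

Before trusting anything, I'll separate complete from fragmented BUSCOs, look for 3′ bias and subsample reads to assess depth. Persistent failures will need DNA or fresh animals. Then I can align codons and compare cave and surface branches.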